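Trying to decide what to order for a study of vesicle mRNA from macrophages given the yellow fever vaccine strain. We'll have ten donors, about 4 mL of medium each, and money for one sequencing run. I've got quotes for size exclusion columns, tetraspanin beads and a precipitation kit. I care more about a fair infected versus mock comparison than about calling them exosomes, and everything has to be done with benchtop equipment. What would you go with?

I would order the precipitation kit, plus RNase A. Precipitation suits small volumes but also collects virions, adding viral and possibly host RNA to the infected arm only. Moderate heat opens flavivirus virions to RNase, while surviving vesicles shield their cargo.

Clear the medium at 300 g for 10 minutes and 5,000 g for 1 hour at 4°C. Add RNase A to 1 U/mL, then heat at 56°C for 1 hour, mocks included. Spin out denatured protein at 3,000 g for 15 minutes at 4°C and precipitate the supernatant. Lyse the drained pellet directly in a strong denaturant, and extract with a low-input kit and DNase. Call the result extracellular RNA, since protein-bound RNA and debris can remain.

Yellow fever RNA has no poly(A) tail, so a low-input oligo(dT) library with UMIs will further limit viral reads, at the cost of missing untailed fragments. Process each donor's infected and mock samples together, record viability, include a medium-only blank, and put donor in the statistical model.

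Your main risk is getting too little RNA from 4 mL, so take one spare pair through to finished libraries before ordering everything. The treatment works for West Nile virus but needs checking for yellow fever, and may cost some cargo. Compare untreated, heated and heated-plus-RNase aliquots by viral RT-PCR, plaque assay and host mRNA qPCR, keeping normal containment.

If that fails, use size exclusion, ideally a column per sample, concentrating to 0.5 mL in a 100 kDa filter before loading and reconcentrating afterwards. It removes most soluble protein, but virions co-elute. Beads are better only if you want a defined vesicle subset, as infection can change tetraspanin levels and bias capture.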